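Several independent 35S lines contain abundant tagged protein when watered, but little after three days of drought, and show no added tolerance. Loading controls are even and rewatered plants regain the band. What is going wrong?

Drought is probably depleting the protein or its transcript, even with 35S, which could mask real tolerance. Reversible loss in independent lines argues against insertion effects or stable silencing.

Run RT-qPCR with drought-stable references and a western on the same watered, droughted and rewatered samples. If the transcript falls, test an unrelated reporter with the same promoter and terminator. If that falls too, try a drought-inducible promoter such as RD29A. Otherwise, a stress-induced microRNA is one unproven possibility, so look for target sites to recode synonymously. Choose new lines by expression under drought.

If your transcript holds, treat dehydrating leaves with 50 µM MG132 for about six hours. Recovery implicates the proteasome, so look for a degron to mutate. Without recovery, consider autophagy or reduced translation.

First, though, grind some droughted tissue straight into hot SDS buffer, since insolubility or proteolysis during extraction can mimic loss. A native antibody or a tag at the other end would reveal tag cleavage.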